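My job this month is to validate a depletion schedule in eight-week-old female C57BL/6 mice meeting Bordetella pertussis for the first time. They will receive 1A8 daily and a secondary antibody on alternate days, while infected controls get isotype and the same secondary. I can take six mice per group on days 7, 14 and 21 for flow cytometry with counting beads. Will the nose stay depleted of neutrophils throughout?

That is really two questions. On this schedule, nasal Siglec-F+ neutrophils stay down for three weeks, while the Siglec-F− population falls less reliably. Adding them together could conceal survivors. Findings vary between laboratories, so our own animals have to confirm the pattern.

I will stain Siglec-F on the surface, then fix, permeabilise and stain Ly6G, since injected 1A8 covers the surface epitope. Intravenous anti-CD45 given 10 minutes before euthanasia will let me exclude blood cells. For each subset and day, depletion is 100 × (1 − mean treated count / mean control count), with a confidence interval.

Is this sure to work? No. Separate counts show what remains, but they remove no extra cells and cannot explain why any persist. The staining is workable, though it has not been shown to beat other approaches. Six mice may also leave wide intervals, and any that span my threshold will be inconclusive.

I will fix both thresholds now, and call the nose depleted only if both subsets' intervals clear them at all three harvests.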